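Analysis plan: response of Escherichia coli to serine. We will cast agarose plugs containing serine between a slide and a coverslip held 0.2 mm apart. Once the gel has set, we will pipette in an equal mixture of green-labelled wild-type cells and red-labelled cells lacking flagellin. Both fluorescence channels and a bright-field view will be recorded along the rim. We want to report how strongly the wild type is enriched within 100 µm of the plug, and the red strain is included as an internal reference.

The reference cells cannot swim, and they arrive after the gel has set. Loading probably leaves a stagnant, cell-free layer around the plug, which takes roughly t = w²/(2D) to cross. For an illustrative width w of 50 µm, swimmers (effective D of a few hundred µm²/s) need seconds, while non-swimmers (about 0.2 µm²/s) need nearly two hours. We therefore expect red density to start near zero and rise to a plateau. A green-to-red ratio could be enormous without any attraction, so our baseline will come from swimming cells.

1. We will add two controls: wild type around buffer-only plugs, and a swimming mutant lacking the serine receptor Tsr around serine plugs. Neither should accumulate appreciably, and the mutant also accounts for serine consumption.
2. Every condition will be imaged 20 minutes after loading, on opposite sides of four independent plugs.
3. Zero distance will be the gel boundary in bright field, wherever the cells begin.
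4. We will count cells in 10 µm bands parallel to that boundary and divide each profile by its distant plateau.
5. We will report the gap width as the distance at which red density reaches half its plateau.
6. Enrichment will be the normalized wild-type density near serine divided by that of each swimming control over the same distances. Any fluorescence ratio will omit bands with too few cells, since these measure background.

Such a gap has been reported in one chamber design, with an untested mechanism and no general width. We will therefore also load red cells and inert cell-sized beads around a buffer-only plug. A loading gap should appear immediately and exclude both, while admitting swimmers. If swimmers stay out too, we will look for a gel skirt or a misplaced boundary. If the gap widens, we will look for flow.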